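A wheat breeder would naturally assume that a line overcome by bunt fungus in the greenhouse will also fail on the farm. Yet some such lines resist it well outdoors. The lengthy chilling given to indoor seedlings probably tips the balance towards infection.

A microbiologist might equally trust targocil, which blocks delivery of a polymer to the staphylococcal wall in broth. In serum, the polymer can accumulate regardless, and no one knows why. Both researchers have measured a vulnerability that depends partly on their test conditions.

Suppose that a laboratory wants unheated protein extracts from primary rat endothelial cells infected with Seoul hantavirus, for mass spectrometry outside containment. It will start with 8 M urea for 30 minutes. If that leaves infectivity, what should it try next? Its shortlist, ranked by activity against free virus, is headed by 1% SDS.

That ranking removes the target from its context, and may remove its protection too. Free virus resembles the indoor wheat and the broth culture, so following the list could replace one infectious extract with another believed safe.

For related hantaviruses in Vero E6 cells, neither denaturing power nor cell-free killing is a reliable guide. Half an hour in unheated 1% SDS leaves infectivity, while mild 0.5% NP-40 leaves none detectable. With a different virus and cell type, this only makes NP-40 the first candidate. The laboratory should apply it for 30 minutes to its heaviest infected cultures, filter out the detergent, and confirm that spiked virus remains recoverable. After at least 7–9 days of outgrowth, every replicate should be negative by immunostained plaque assay before approval for release is sought.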